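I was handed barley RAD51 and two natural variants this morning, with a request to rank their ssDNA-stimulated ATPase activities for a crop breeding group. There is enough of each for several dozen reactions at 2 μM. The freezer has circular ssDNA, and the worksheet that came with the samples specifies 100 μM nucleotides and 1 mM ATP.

That works out to fifty nucleotides per subunit. Human RAD51 is past its best well before that, and real differences can vanish there. Barley might simply plateau, but I need to find out before ranking anything. I'll keep protein and ATP fixed and try all three at 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, then compare maxima, provisionally expecting them around 6. If one needs more DNA to peak, I'll recheck its concentration and test its binding. If it just peaks lower, I'll doubt that binding is responsible.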